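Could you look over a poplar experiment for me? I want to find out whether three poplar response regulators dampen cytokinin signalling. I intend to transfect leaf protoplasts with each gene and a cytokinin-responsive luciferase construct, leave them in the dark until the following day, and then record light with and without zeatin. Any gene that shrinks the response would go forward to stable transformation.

Try reading on the day of transfection. In Arabidopsis suspension protoplasts, resting overnight raises basal ARR5 reporter light and sharply cuts induction. Poplar could behave differently, so split one batch between a start at six to eight hours and a next-day start. At both times, run mock and zeatin wells with and without ARR2 plasmid, using 0.5–2 µg per 3 µg of reporter. In Arabidopsis, ARR2 boosts the weak response about sevenfold but hides inhibition by ARR4, ARR7 and ARR15. Adopt whichever time gives the greatest zeatin-minus-mock signal relative to replicate scatter, and score all three genes both with and without ARR2.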